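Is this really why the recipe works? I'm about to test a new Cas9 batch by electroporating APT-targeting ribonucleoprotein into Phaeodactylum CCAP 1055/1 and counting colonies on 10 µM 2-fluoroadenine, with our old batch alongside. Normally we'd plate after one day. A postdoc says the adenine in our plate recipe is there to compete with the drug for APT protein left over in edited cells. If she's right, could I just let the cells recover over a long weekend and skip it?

Her explanation is possible, but the mechanism has not been demonstrated. Adenine might compete for leftover APT, in which case a longer recovery might reduce its benefit. It might instead lessen the drug's toxicity through other purine pathways. You therefore can't count on a weekend's wait to replace it.

The practical effect is clear. After one day of recovery, adenine greatly increases the number of resistant colonies, although it inhibits wild-type cells and APT is its salvage enzyme. Leave it out on that schedule and you can expect to lose nearly all of them, making a good Cas9 batch look inactive.

If you later want a longer recovery, divide one transformation and a guide-free control between drug plates with and without adenine at that time point, and genotype several colonies. Matching yields of edited colonies with clear controls would make it optional.

For this batch test, recover both samples for 16 to 24 hours and plate them on half-salt L1 with 10 µM 2-fluoroadenine and 5 µg/ml adenine.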